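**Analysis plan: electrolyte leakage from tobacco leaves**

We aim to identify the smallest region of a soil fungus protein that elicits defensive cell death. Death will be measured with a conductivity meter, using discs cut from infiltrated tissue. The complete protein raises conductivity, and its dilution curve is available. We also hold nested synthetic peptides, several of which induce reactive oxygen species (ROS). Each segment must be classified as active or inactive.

We will classify death using purified His-tagged maltose-binding protein (MBP) fusions, reserving peptides for ROS, because a nonlethal free peptide can kill when fused. Uncleaved fusions will be infiltrated at one molarity, well above the complete protein's half-maximal concentration, beside identically purified MBP and the full-length fusion. A segment will count as inactive at that dose only if its mass-verified fusion resembles MBP across three experiments while a longer fusion kills. Since support comes from one protein family, we will also compare leakage from our core in both formats.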